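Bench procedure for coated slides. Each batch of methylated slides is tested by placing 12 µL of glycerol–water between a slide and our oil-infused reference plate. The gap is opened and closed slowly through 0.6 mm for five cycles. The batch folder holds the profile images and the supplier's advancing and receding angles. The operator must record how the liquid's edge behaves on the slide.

Oil travelling along a bridge can pin its edge on a plain slide, forming a ridge where it cannot spread into a film.

1. Plot both contact radii against gap, because the reference plate should do nearly all the sliding.
2. Record the slide's entire angle loop, because it can span about twice the dry range, with no plateaus to average.
3. Compare sessile drop volume cycles before and after oil contact. Evidence across coatings is thin, and widening indicates that the ridge pins on this batch.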